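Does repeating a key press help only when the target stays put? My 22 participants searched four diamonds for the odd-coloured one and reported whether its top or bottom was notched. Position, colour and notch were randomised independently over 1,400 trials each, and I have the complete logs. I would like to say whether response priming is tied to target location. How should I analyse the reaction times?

**Best answer:** The usual analysis crosses response repetition with position repetition on the preceding trial. It can overstate specificity, because a benefit absent at other positions one trial back may appear there from older responses.

Before removing errors, code lags k = 1 to 8. Set R_k to +0.5 for matching responses and −0.5 otherwise, and code colour likewise. Let P_k say whether the current target's location then held a target, a distractor or nothing. Fit one mixed regression containing R_k, P_k, their interaction and colour at every lag, with effects varying by participant.

Estimate the different-position benefit at lag one, its average over a prespecified older window, and their difference. Claim strict specificity only if both benefits' confidence intervals exclude a meaningful saving.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention (zero to one) and d_k is the distance between targets. Compare maximum-likelihood fits by AIC for g = 1, same-position-only weighting and g = exp(−d/σ). Check held-out blocks and predicted lag profiles too. Evidence for delayed transfer is thin, so measure it yourself.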